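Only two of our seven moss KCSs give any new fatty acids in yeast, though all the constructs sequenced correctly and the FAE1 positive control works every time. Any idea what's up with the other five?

My best bet is that the five lack the right substrate or partner in yeast. This is common with plant KCSs, including several from Arabidopsis. FAE1 shows that your induction and analysis work, but it uses abundant C16 and C18 substrates and cooperates well with the yeast elongase machinery.

Your enzymes may need longer or polyunsaturated substrates, or make C22 to C26 products hidden among yeast's own. First requantify your existing traces against the empty vector, looking for increases in native peaks, and check that your method detects C28 to C34. Then coexpress each with FAE1 or an active moss KCS to supply longer precursors. You can also feed candidate fatty acids at 100 to 500 µM in 1% Tergitol NP-40, although long saturates are taken up poorly.

Poor protein accumulation is next likeliest, and the quickest to rule out. Blot tagged versions of all five alongside a tagged working KCS, warming the samples to 37 to 50 °C because boiling can aggregate membrane proteins. If bands are weak, try inducing at 20 °C for 48 to 72 hours, then codon optimization. Also align the proteins with active KCSs, since a construct can perfectly match a faulty gene model. Look for a truncated N terminus and check the catalytic cysteine, histidine and asparagine, as some family members are naturally noncatalytic.

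If the proteins are intact and present, add the moss KCR, HCD and ECR, plus a CER2-like protein if you expect products beyond C28. An elo3 deletion host is also useful because it accumulates C22 and C24 precursors and lacks the C26 background.

For any that remain silent, try transient expression in Nicotiana benthamiana or a moss knockout before calling them inactive, starting with those most strongly expressed in the moss.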